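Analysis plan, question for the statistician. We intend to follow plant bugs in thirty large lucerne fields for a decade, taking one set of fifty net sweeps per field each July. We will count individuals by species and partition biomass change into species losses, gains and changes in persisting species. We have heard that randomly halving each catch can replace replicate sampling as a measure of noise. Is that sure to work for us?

No. Its match with real replicates is known from small suction-sampled grassland plots at one site, and is not established for sweeping large fields. Halves miss noise from clumping or sampling day, which could then resemble turnover.

In the first season, take two independent sets of sweeps in several fields. Calculate loss and gain between the sets as the biomass unique to each, counting loss as negative. Then pool each pair, split it randomly many times and recalculate. If the field values are consistently larger in magnitude than the splits, adopt true replicates for the survey.

If they fall within the splits' range, proceed with halves. Randomly allocate k of each catch's N bugs to one half, drawing k from a Poisson distribution with mean N/2 and allowing neither half to be empty. Avoid subtracting shuffles across years, as keeping the annual totals builds decline into the null. Enter the partition between halves at zero years, compare years with the same halves, and model each component against elapsed time.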